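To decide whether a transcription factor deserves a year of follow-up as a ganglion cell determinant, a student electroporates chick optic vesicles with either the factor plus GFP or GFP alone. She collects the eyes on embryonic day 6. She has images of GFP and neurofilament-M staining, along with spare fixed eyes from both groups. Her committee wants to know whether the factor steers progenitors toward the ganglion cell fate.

First rescore the GFP cells using Islet1 and Prox1, because the decision depends on identifying ganglion cells correctly.

**Question 1. Why can the existing images not establish fate?**

Young retinal neurons of all classes pass through a period of neurofilament-M expression. A factor that merely promotes neurogenesis would therefore look like a ganglion cell determinant. RA4 shares this weakness. Selecting elongated cells or those near the vitreous does not help, since amacrine and horizontal precursors travel that way too. The overcount is probably substantial, although its size is unmeasured.

**Question 2. How should she obtain the right fraction?**

She should match embryos by Hamburger–Hamilton stage, because day 6 covers stages 27–31. She then takes 10 µm sections at one consistent location 50–600 µm from the optic nerve head and applies mouse anti-Islet1 (initially 1:50), rabbit anti-Prox1 (1:5,000) and DAPI. Prox1 identifies the horizontal cells that express Islet1. She also needs a choline acetyltransferase (ChAT) stain, since the earliest cholinergic amacrine cells have Islet1 without Prox1.

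Using thin confocal planes that span the retinal wall, she calculates for each embryo:

Ganglion cell fraction = GFP cells with Islet1 but neither Prox1 nor ChAT ÷ all GFP cells.

If imaging channels are limited, she can replace ChAT with a Brn3a cross-check on neighboring sections, remembering that Brn3a may miss some ganglion cells.

**Question 3. What would justify the follow-up?**

The corrected fraction should rise by more than a general increase in neuron production would explain. In both groups, she should verify that Islet1 does not overlap with AP2α and largely coincides with Hu C/D. These controls matter most if the factor speeds development, because both ganglion markers lose specificity from day 7. They cannot replace ChAT, as cholinergic cells lack AP2α. Even a clean result supports a fate change without proving it, since markers do not trace lineage.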